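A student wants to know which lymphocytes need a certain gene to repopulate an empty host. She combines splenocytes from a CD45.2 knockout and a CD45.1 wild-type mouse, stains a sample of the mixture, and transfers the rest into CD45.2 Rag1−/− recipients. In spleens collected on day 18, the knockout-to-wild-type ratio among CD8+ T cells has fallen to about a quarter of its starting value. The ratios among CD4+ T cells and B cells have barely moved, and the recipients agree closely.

**Question 1. Has she shown that CD8+ cells need the gene?**

She has not. Even when both donors are wild type, CD45.1 CD8+ cells can end up two to ten times ahead in these hosts, and her result lies within that range. The steady CD4+ and B cell ratios offer no reassurance, because this background bias spares those lineages. Agreement among recipients is also expected, since the bias is reproducible. Her skew is confounded with congenic background.

**Question 2. How can she isolate the gene's contribution?**

Every experiment needs a second group, in which cells from a wild-type CD45.2 littermate face the same CD45.1 preparation. Hosts, sex, dose and harvest day must match. She should measure each lineage's own input and output ratios, then compute for every recipient:

L = log2[(CD45.2/CD45.1 at harvest)/(CD45.2/CD45.1 at input)]

Assuming that marker and gene effects multiply, the gene effect is mean L for knockouts minus mean L for controls. Its confidence interval should treat experiment as a block.

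Her knockout L is about −2. If concurrent controls also gave −2, the estimated effect would be zero. If they gave −3, the knockout would have a twofold advantage despite appearing to lose. The bias is too variable, and documented under too few conditions, to guess which applies. Her own controls must set both the baseline and the group sizes.

**Question 3. If a deficit remains, may she call it impaired expansion?**

She should first check that it follows genotype, either by reversing the markers or by placing knockout and wild-type cells with the same marker in separate hosts. Separate transfers can miss a defect that requires competition. She then needs absolute counts and measurements of division and death, because ratios can change without net growth. Lineages that match their controls show no detectable effect in this assay.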